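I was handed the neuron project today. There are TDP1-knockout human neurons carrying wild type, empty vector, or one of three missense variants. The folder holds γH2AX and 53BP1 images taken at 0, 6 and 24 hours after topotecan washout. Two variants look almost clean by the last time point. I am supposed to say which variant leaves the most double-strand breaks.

I could sort the counts this afternoon, but I would be assuming that all five lines flag their breaks equally well. Nothing in the folder tests that. Since 53BP1 accumulation depends on γH2AX signaling, both could fade in a variant whose DNA is still broken. Either clean variant might really belong at the bottom.

So I need neutral comets on all five. I am tempted to dismiss comets as insensitive, but I can pilot a dose that gives measurable, unsaturated tails, then repeat the staining at that dose.

I'll use three independent cultures, sampled untreated, at washout and at 24 hours, with vehicle wells throughout. Dying neurons fragment their DNA, so I'll log apoptotic-looking comets separately. With E as treated minus vehicle mean tail moment, I'll sort by E(24), give E(24)/E(0) beside it, and leave unresolved pairs tied.

If a clean variant keeps its tails, I'll seek confirmation by premature chromosome condensation and see whether it is worse than empty vector. I should also blot for expression. Even then, I won't have shown why its foci vanished.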